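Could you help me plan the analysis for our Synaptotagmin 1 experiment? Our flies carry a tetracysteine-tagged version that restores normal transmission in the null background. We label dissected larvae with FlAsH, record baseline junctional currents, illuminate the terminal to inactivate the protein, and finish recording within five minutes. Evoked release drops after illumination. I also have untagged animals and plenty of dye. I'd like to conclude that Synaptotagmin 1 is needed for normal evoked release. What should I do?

Your measurement ends within five minutes of inactivation, and each terminal supplies its own baseline. When a release protein is suppressed for days by RNAi, its partners can lose mRNA and protein too, and measuring them becomes essential. Your interval is too short for that process to matter, so go ahead with a conventional before-and-after design.

1. Fix the recording conditions. Use the same muscle, temperature, external calcium, labeling procedure and light dose throughout. Wash out unbound dye, and stimulate slowly enough to avoid depression.

2. Set exclusion rules in advance. Require a steady baseline and stable holding current, so that a failing recording cannot pass for an effect.

3. Interleave the usual controls. Illuminate tagged animals without dye to test the light alone. Keep labeled, tagged animals dark to measure dye effects and rundown. Label and illuminate untagged animals to reveal damage from nonspecifically bound dye.

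4. Calculate the remaining response. For each terminal, divide the mean evoked amplitude after illumination by its baseline mean. Use identical time windows in the controls.

5. Examine miniature events. Unchanged miniature amplitude argues against reduced muscle sensitivity. Estimate quantal content in each window by dividing mean evoked current by mean miniature current.

6. Compare the groups. Treat each larva as one biological replicate, choose the sample size from the variation among your existing recordings, and give confidence intervals for the differences from controls.

7. State the conclusion. If quantal content falls specifically when tag, dye and light are combined, report that acute photoinactivation of Synaptotagmin 1 impairs evoked release. Use the lowest effective light dose, as always with this technique, to limit local oxidative damage.

Those recordings are enough to support your interpretation. Sorting neurons for a partner expression panel would not help explain a change that appears within minutes.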